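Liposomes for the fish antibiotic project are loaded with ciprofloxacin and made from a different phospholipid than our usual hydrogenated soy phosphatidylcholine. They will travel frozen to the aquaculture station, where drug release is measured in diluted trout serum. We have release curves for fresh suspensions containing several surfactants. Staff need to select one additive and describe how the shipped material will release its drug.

1. Test-freeze every candidate, because fresh curves cannot predict freezing behavior. In hydrogenated soy phosphatidylcholine/cholesterol liposomes, polysorbate 80 causes agglomeration despite sucrose, while polysorbate 20 and Brij 30 do not. That guidance comes from one formulation, so our lipid needs its own screen.
2. Start with 12.5 mg/mL drug and 90 mg/mL sucrose, keeping sucrose to lipid near 4:1 by weight, since too little sugar allows clouding. Try 0.05%, 0.1%, and 0.2% polysorbate 20.
3. Include unfrozen and surfactant-free frozen controls to distinguish the effects of freezing and additive.
4. Equilibrate for thirty minutes, freeze 1 mL portions in liquid nitrogen, thaw at room temperature, and vortex. Inspect at once and after thirty minutes, because clouding can be delayed. Reject deposits or rising turbidity.
5. Promptly measure percent free drug at zero and thirty minutes in serum. Record R0 as the burst, which is what compatible surfactants mainly increase.
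6. Record 100 × (R30 − R0)/(100 − R0) as release of the remainder. If freezing crystallizes the drug in these vesicles too, expect about half the unfrozen value.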